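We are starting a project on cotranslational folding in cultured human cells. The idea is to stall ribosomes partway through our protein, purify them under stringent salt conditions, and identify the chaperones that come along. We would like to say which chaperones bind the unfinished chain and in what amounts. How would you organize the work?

Organize it around locating each chaperone, because a list of co-purifying proteins combines those on the chain with those on the ribosome. Stringent washing does not guarantee a separation. When the chain is firefly luciferase, human complexes emerge from high salt largely without 40S and with around 0.2 Hsp70 per 60S. That amount is the same for short and long chains, and the crosslinks place it at eL24, distant from the tunnel exit. Your protein and chaperones could give another pattern, which these steps should reveal.

1. Before investing in proteomics, prepare 60S subunits with no chain and wash them exactly as you wash the samples. Immunoblot them with one early stall, one late stall and intact 80S. Detect your candidate chaperones and a marker for each subunit. A chaperone that is equally abundant per 60S without a chain is likely to be background. Give this comparison priority.

2. Determine what you have isolated. From mass spectrometry, calculate occupancy as a protein's intensity-based absolute quantification (iBAQ) value divided by the mean iBAQ of the large-subunit proteins. Verify roughly one chain per particle, and use the small-subunit values to judge 40S retention.

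3. Repeat the measurement, with an unchanged protocol, on several lengths covering unfolded and folded states. For particles lacking 40S, the free-60S factor eIF6 provides a benchmark for binding that is indifferent to the chain. Be suspicious of any chaperone with a similarly flat profile.

4. Find the contacts, for which crosslinking mass spectrometry is a sensible option. Bring the complexes to 0.4 μM in 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM magnesium acetate and 1 mM DTT, add DSBU to 1 mM, and incubate for one hour at 25 °C. Assign both ends of each link using a database of the chain, the full set of ribosomal proteins and everything else that co-purifies. A lack of chaperone–chain links says little unless the chain forms others, as with uL29 at the exit.

List as chain binders the chaperones that show length dependence and direct links. Put those with constant occupancy and exclusively ribosomal contacts in a separate table of suspected background.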